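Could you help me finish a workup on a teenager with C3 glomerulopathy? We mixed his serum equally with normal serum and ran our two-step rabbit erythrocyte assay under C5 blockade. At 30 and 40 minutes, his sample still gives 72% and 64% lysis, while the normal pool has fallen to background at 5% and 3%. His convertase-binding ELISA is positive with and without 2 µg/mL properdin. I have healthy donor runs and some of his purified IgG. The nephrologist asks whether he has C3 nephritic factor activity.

Your routine assay can answer this. Whole-serum testing falls short when an antibody stabilizes the convertase only without properdin. In that case, lysis decays like the control even though the ELISA may stay positive, and you have to block properdin to see the activity. Your patient's sample keeps lysing cells in serum that contains properdin, so his activity is already visible. Finish the workup as usual.

1. Check the run. The normal pool should have produced good early lysis before decaying, and the blanks should show little spontaneous lysis. Since the pool is at background by 30 and 40 minutes, those are suitable scoring times.

2. Calculate the ratio. His mean lysis is (72 + 64)/2, or 68%, and the pool's is (5 + 3)/2, or 4%. Dividing gives 17. Keep the raw percentages beside that figure, because a small denominator makes the exact ratio imprecise.

3. Apply your cutoff. Calculate the same ratio for each healthy donor against the pool in that donor's run, inspect the values for outliers, and take the mean plus three standard deviations. A separation as wide as his should clear it comfortably.

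4. Confirm that an antibody is responsible. Add his purified IgG to normal serum and repeat the time course beside an equal amount of healthy donor IgG. Prolonged activity that transfers with his IgG distinguishes a nephritic factor from other causes, such as an inherited complement variant.

5. Send the result. If the ratio clears the cutoff and the IgG transfers the effect, report that C3 nephritic factor activity is present. List the ELISA values as supporting evidence of convertase binding.

The nephrologist has asked about presence, so the report needs no subtype. You can issue it without a properdin inhibitor or a binding titration, since neither would overturn stabilization that you have already observed.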